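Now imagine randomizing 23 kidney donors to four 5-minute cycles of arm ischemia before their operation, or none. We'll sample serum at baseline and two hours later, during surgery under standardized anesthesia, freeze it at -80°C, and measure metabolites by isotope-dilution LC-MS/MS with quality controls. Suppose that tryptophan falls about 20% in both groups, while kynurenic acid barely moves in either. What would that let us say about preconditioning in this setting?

Let's follow a kynurenic acid molecule through the morning. Our donor is fasting, and the cuff cycles take about 40 minutes. If they trigger extra production, our molecule enters the blood, binds partly to albumin, and reaches two healthy kidneys that actively secrete it. By the second draw, probably 80 minutes or so after the last cycle, an early pulse could have largely cleared, while sustained production would still show. Once in frozen serum it is stable, and isotope dilution should measure it faithfully.

Meanwhile, our donor receives anesthesia, fluids and an incision. Could those hide a rise? Both groups get them, so a shared downward push would still leave the preconditioned group higher. Dilution of around 20% would shrink a 50% rise to a 20% rise, but controls would then fall by 20%, and we would see the gap. With both groups flat, anesthesia would have to block the response itself almost completely. Some anesthetics may blunt preconditioning, so we can't exclude that, but nothing here points to it. It would also still mean that the procedure produced no lasting rise under these surgical conditions, which is our question.

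Our molecule's precursor, tryptophan, experiences the same fasting, dilution and surgical stress with or without the cuff. Its equal fall in both groups fits those shared influences. Only a small fraction becomes kynurenic acid, so the two needn't move together.

We can therefore say that preconditioning produced no detectable change in serum kynurenic acid or tryptophan at two hours in these donors, and that the tryptophan fall is a perioperative effect. With 11 or 12 per group, that argues against a large sustained rise, though a modest one remains possible. It doesn't address kidney protection, tissue levels or a brief early pulse, for which we would sample just after the cuff cycles, before induction.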